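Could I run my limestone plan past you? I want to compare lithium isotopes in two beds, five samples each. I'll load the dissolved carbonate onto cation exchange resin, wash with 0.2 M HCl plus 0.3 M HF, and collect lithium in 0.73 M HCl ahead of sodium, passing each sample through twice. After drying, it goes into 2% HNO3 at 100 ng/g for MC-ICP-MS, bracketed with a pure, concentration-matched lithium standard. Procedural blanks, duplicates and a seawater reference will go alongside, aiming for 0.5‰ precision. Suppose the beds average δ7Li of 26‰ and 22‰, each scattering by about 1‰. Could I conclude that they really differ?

I picture a lithium ion arriving on the resin among roughly a hundred thousand calcium ions. Calcium binds tightly, while lithium moves on ahead of sodium. If either neighbour followed it into the plasma, it could experience a different mass bias from the pure standard. But on the second pass it meets an almost unloaded column, where separation should be clean. I'd expect the remaining traces to cause errors of a few tenths of a per mil at most. Faking 4‰ would take substantial contamination consistently favouring one bed.

During the wash, the ion also meets HF. The acid keeps free fluoride down to roughly a millimolar, but that can still precipitate calcium fluoride in the calcium-rich band, slowing the flow. Lithium should mostly have moved ahead of that band, so I'd expect little to be trapped. Still, HF does little for a clean limestone, and I'd omit it if a trial column clouds or slows.

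As the ion travels, 7Li runs slightly ahead of 6Li. A heavy calcium load could push the peak forward so that its heavy front is lost, which seawater would not reveal. Roughly 100 mg of limestone occupies a little over a millilitre of resin, so I'd want several times that capacity and a check for lithium on either side of the collected fraction. However, creating 4‰ would take losses of several percent or more, repeated across one bed and not the other. Similar limestone loads should behave alike, and erratic losses would be hard to reconcile with only 1‰ scatter.

So yes, I'd conclude that the beds differ, given normal recovery, small blanks and seawater near 31‰. With five samples each, the standard error of the difference is about 0.63‰, giving 4 ± 1.5‰ at 95% confidence.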